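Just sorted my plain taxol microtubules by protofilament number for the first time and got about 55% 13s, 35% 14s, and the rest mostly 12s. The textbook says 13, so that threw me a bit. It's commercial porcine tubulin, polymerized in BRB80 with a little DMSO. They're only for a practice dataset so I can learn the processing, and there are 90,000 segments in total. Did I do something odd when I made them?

No, that is a normal mixture. The textbook 13 describes microtubules in most cells, where the γ-tubulin ring complex and associated proteins set the number. Purified tubulin nucleates without a template, and its lateral contacts are flexible enough to close into tubes of several sizes. The proportions shift with buffer, DMSO and when the taxol goes in, so there is no need to remake anything.

You have roughly 49,500 segments with 13 protofilaments and 31,500 with 14, and both sets are enough to learn on. I would carry on like this:

1. Check that segments from the same microtubule mostly agree, and assign each tube its majority class. Real transitions occur, but frequent flipping suggests uncertain classification.
2. Compare a few assignments with filtered raw images. The 13s have protofilaments almost parallel to the axis, while the 12s and 14s have a supertwist that gives repeating moiré patterns.
3. Refine each class separately, starting with the 13s. For a first map that treats α- and β-tubulin as equivalent, start near a 9.4 Å rise and a −27.7° twist. For the 14s, use about 8.7 Å and −25.8°.
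4. Then tackle the seam, which breaks true helical symmetry, using a dedicated pipeline such as MiRP. Keep each microtubule's segments in the same half-set, since overlap between halves inflates the resolution.

Expect the seam to be the hard part, because α- and β-tubulin look very alike without a bound marker. At around 4 Å, you can judge success by taxol density appearing only in β-tubulin and the longer S9–S10 loop only in α-tubulin. If both subunits look identical, the register is still mixed, and a kinesin-decorated dataset from EMPIAR is an easier place to learn that step.

Should you ever want a more uniform population, polymerizing with doublecortin strongly favours 13, while GMPCPP gives mostly 14.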